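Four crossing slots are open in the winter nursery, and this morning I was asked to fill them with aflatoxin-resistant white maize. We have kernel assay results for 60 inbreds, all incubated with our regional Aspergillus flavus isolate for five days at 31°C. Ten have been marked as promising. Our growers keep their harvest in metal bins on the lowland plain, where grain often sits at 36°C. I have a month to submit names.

Those bins are five degrees warmer than our assay, which could be enough to erase a line's advantage. Heat can weaken a kernel's resistance while barely restraining the fungus. This is documented in very little germplasm, so I cannot guess which of our ten will hold.

The month is best spent running all ten, plus resistant and susceptible checks, side by side at 31°C and 36°C. Each flask gets 10 g of sound, living kernels at 25% moisture, the same isolate, a gas-permeable stopper and five days. I will do two runs in triplicate, recording sporulation alongside aflatoxin.

I also need killed kernels in each incubator. If even they stay clean at 36°C, I should suspect a suppressed fungus before crediting any inbred. Checks that differ at 31°C but meet at 36°C are no reason to reject a run.

After testing inbred, temperature and their interaction on the log scale, I will write down each line's higher mean. The four lowest get priority, provided they clearly beat the susceptible check. If none does, I will request new germplasm.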